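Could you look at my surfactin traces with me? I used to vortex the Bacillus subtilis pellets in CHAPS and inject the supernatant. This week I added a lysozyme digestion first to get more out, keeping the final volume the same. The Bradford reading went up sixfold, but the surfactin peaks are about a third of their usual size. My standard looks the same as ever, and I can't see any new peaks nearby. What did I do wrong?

My best bet is that the surfactin is being lost in the spin. Breaking cells releases proteins and lipids that may bind an amphipathic peptide and carry it into the pellet, so a cleared lysate can yield less than a wash of intact cells. Surfactin is also anionic and lysozyme is strongly cationic, so they may precipitate together. Your Bradford increase could largely be the lysozyme itself.

Split one pellet between the old and new methods, then check these:

- Extract the debris with methanol. Recovering the missing surfactin confirms the loss.
- Spike standard into each final supernatant. If you use MS, a weaker response after digestion suggests ion suppression, which needn't produce visible peaks. Dilution or C18 cleanup should help.

Next time, I'd skip lysozyme and CHAPS and extract the pellet twice with methanol. If you need the digestion, add four volumes of methanol before spinning. Check the culture supernatant too, since most surfactin is secreted.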